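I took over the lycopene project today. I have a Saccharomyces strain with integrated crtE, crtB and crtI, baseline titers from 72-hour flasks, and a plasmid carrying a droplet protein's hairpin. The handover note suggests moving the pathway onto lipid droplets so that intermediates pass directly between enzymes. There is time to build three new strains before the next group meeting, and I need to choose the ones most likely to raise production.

My first impulse is to anchor one enzyme, then two, then three. But they would probably be contending for the same surface, and if titer fell I couldn't tell crowding from a broken fusion. I'll give each strain just one anchor.

CrtI goes first, because phytoene is a hydrocarbon while the other substrates are charged diphosphates. Direction could matter, so two builds go to CrtI, one inward and one outward. I'll remove one hairpin arm for each, keep the hinge's proline and positive residues, and fuse at a tolerated end. The third build is CrtE facing the cytosol, where its substrates are. CrtB can wait.

I'll measure all three beside the parent, image their localization, and check orientation by proteinase K protection in gentle lysates. A doubling would be a good outcome.

If two fusions help, I'll combine them later, and that strain must beat the better single one. The evidence for a penalty is thin and labs disagree, so I need my own comparison. Weaker bands after combining, with titer partly rescued by oleic acid, would point to competition.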